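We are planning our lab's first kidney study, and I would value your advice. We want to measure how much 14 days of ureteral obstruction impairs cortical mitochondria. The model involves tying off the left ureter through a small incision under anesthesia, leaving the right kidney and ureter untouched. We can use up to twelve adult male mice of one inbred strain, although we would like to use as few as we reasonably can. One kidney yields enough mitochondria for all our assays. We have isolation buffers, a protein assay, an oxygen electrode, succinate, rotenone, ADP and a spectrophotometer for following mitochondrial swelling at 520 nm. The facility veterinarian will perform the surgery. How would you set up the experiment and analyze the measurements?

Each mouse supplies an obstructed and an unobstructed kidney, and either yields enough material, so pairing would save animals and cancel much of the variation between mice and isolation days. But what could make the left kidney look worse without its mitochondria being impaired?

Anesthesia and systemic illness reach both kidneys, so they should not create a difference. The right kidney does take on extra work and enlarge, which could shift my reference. Can I assume that shift is small? Extra filtration means extra sodium reabsorption, powered by the very cortical mitochondria I want to measure, for two weeks. Any circulating signals from the injured kidney reach them too, and whatever harms both sides disappears from a paired difference. If normal respiration were 100, with the right kidney at 60 and the left at 50, I would report a loss of 17% when the true loss was half. I cannot predict the size or direction of the shift, but no number of pairs would reveal it. Measuring impairment needs mice with no obstruction.

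I would therefore randomize ten mice, five to ligation and five to the same operation without ligation, which should resolve a difference of about two standard deviations. On day 14, I would isolate cortical mitochondria from each kidney, processing both groups side by side. At equal protein concentration, I would record respiration on succinate and rotenone with and without ADP, and both the starting absorbance at 520 nm and its subsequent fall.

The main estimate would be obstructed left kidneys against sham left kidneys, with a Welch confidence interval and the mouse as the unit. The right kidneys, also compared with sham, would be a secondary result showing how far the untouched side has moved.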